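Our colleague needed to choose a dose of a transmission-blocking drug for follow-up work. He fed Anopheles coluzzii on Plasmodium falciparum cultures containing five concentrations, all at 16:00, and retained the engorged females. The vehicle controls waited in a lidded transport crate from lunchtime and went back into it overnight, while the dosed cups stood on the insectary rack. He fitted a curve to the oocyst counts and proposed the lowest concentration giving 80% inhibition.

The lidded crate kept only the controls dark. That tends to increase oocyst prevalence and intensity despite identical feeding times and comparable meals, so inhibition is probably overstated and his proposed dose may be too low. Refitting cannot fix this.

He should repeat the series with every cup darkened three hours ahead, fed under foil, and crated for about 18 hours before normal lighting resumes, then choose the dose. Because the effect is documented in only one setting, adding lit vehicle cups would reveal its size here.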